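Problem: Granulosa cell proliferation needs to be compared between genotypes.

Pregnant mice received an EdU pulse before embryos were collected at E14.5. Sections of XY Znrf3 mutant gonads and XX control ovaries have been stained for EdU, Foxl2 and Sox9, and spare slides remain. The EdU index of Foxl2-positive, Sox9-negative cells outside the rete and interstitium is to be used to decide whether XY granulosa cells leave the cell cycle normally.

Check first: The index may describe different cell types in the two groups. Mutant gonads contain an enlarged population of Foxl2-expressing supporting-like cells, apparently extending well past the rete. An altered index could therefore reflect that mixture even if granulosa cells behave normally.

Action:

1. Stain spare sections for EdU, Foxl2, Sox9 and Pax8, outlining somatic tissue with Nr5a1 on a neighbouring section if channels are short.
2. Accept any Pax8 signal above negative-control background. Rejecting only bright cells retains the Foxl2-rich supporting-like cells, whose Pax8 is lowest.
3. Define candidates as Foxl2-positive cells negative for Sox9 and Pax8. Calculate 100 × EdU-positive candidates / all candidates for each pole, the centre and the mesonephric border.
4. Calculate the index separately for Foxl2/Pax8 cells and for the original pool. If the conclusion changes with the definition, do not attribute it to granulosa cells.

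Limit: Agreement is not proof, because this unvalidated panel cannot cleanly separate the types. Confirm identity and cell-cycle state by single-cell RNA sequencing with controls matched for stage and strain.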